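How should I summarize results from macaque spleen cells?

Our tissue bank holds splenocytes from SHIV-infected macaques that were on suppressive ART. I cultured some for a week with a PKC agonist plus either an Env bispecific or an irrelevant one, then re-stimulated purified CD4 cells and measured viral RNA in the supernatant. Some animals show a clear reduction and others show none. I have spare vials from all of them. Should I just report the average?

Best answer: Thaw those vials first. In some animals, the agonist alone may lower the response to re-stimulation, leaving little for the bispecific to reduce. Both of your arms contain agonist, so you cannot see this. If half the animals cannot show an effect, averaging roughly halves your log reduction.

For every animal, run replicates of vehicle (V), agonist alone (A), agonist with irrelevant bispecific (C), and agonist with Env bispecific (T). Match bispecific concentrations and maintain antiretrovirals. After seven days, re-stimulate equal numbers of viable CD4 cells from each arm for three days.

Flag animals whose A/V shows a fall beyond replicate noise, setting the rule before opening the new T data. Confirm that C/A is close to one and C is comfortably quantifiable. Then compute 100 × (1 − T/C) from medians and run a rank test.

Report all animals, combined and by flag, treating flagged nulls as inconclusive. The concern rests on little evidence, drawn from human blood, so your A/V ratios will tell you whether the drop occurs in macaque spleen.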